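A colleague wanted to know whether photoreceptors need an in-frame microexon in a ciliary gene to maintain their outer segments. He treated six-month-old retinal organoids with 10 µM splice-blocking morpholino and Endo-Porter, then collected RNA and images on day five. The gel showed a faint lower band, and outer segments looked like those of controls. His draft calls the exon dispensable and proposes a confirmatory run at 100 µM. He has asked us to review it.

The draft's conclusion does not follow, because most transcripts still contained the exon when the images were taken. Five days often suits a monolayer, but in mature organoids the effect can accumulate for weeks. One low dose may remove the exon from around a third of transcripts by week four, and weekly doses from more than half. Structural changes may take just as long. Moving to 100 µM could shorten outer segments through toxicity alone.

We recommend the following repeat, in which the third step matters most.

1. Compare acceptor and donor oligos in a brief titration, using high concentrations only to rank them.
2. Select a tolerated concentration from lactate dehydrogenase release. Begin around 10 µM, as injury becomes a concern by about 25 µM.
3. Follow single-dose and weekly-dose groups for at least 28 days. Give each an age-matched control oligo group, and record every medium change because it removes available oligo.
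4. Harvest weekly and compute 100 × skipped / (skipped + full-length). Answer a shortfall with further time or doses first. A curve still climbing on day 28 has not revealed its maximum.
5. Check the gel by quantitative PCR. With near-complete starting inclusion and unchanged total RNA, the percentage loss of exon-containing transcript should be close to percent skipping.
6. Measure outer segments from week four onward, together with total transcript and protein.
7. Include a knockdown of all isoforms. An in-frame skip can lower protein without lowering mRNA, so any shortening might reflect a general shortage of the protein.

Support for this timing is limited to a narrow setting, and he should let his own splicing curve determine when to image. Until he has substantial skipping in healthy tissue, the draft should say that the exon's role remains unresolved.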